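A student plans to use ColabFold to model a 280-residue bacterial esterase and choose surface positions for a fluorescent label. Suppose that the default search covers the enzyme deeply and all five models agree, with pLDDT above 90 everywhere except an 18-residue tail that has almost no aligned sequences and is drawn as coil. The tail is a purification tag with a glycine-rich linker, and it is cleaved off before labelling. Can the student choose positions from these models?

The answer follows from how a prediction is made.

First, ColabFold uses MMseqs2 to collect sequences resembling the query and aligns them. The depth at any position is the number of sequences with a residue there instead of a gap. One region can therefore be deeply covered while its neighbour has almost nothing.

Second, AlphaFold2 draws on that alignment to infer structure. Where it receives little information, it can draw coil whether or not the real chain folds. Coil with little coverage consequently cannot establish disorder.

Third, changing the search can change the answer. This happens in the glycine-rich repeats of silkworm fibroin, which MMseqs2 leaves almost unaligned. Jackhmmer finds hundreds of times more sequences, and the coil becomes a consistent fold at low confidence. That fold remains a hypothesis, but it justifies rerunning such repeats before discarding them.

Fourth, a rerun is valuable when the poorly covered residues bear on the question. Here they all belong to a tag that will be cut off. Every residue in the protein to be labelled is already deeply covered and confidently predicted, so a better alignment for the tail would not help in choosing a site.

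The one assumed step is the ordinary one in using any prediction, namely that a confident model represents the enzyme well enough to plan an experiment.

The student can therefore follow the usual procedure. They should locate the cleavage site, remove the tag residues from the displayed model, and number the remaining chain to match the cleaved product. They should then choose residues that are exposed in all five models and lie away from the active site, and record the search method, depth and pLDDT for the enzyme domain. The default MMseqs2 models are suitable for this job, and the student should go ahead with them.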